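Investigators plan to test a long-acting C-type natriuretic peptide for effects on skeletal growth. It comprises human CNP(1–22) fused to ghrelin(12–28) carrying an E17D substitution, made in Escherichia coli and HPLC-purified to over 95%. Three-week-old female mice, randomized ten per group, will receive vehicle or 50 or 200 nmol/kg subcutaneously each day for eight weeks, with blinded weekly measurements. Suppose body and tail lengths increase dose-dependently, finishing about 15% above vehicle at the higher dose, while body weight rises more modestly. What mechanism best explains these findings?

CNP binds the guanylyl cyclase receptor NPR-B on growth plate chondrocytes. The resulting cGMP activates protein kinase G II and restrains FGFR3–MAPK signalling, promoting chondrocyte proliferation, matrix production and hypertrophy. Native CNP is cleared within minutes, and the ghrelin-derived extension slows its degradation while preserving the receptor-binding ring.

Could that extension instead cause growth by releasing growth hormone? Activating the ghrelin receptor requires ghrelin's N-terminal residues, with an acyl group on Ser3. Residues 12–28 contain none of this region, so the fusion lacks both the activating sequence and the site for acylation. Ghrelin receptor stimulation is therefore not a credible explanation.

The findings are best explained by prolonged NPR-B activation driving endochondral bone growth. Three-week-old mice have highly active growth plates, so daily dosing lengthens the vertebrae and long bones in a dose-dependent way, giving the roughly 15% greater body and tail lengths at 200 nmol/kg. Weight rises more modestly because the peptide mainly elongates the skeleton, producing longer, relatively slender mice.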